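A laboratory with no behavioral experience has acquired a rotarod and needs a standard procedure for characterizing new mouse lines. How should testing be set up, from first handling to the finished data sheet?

Use an accelerating protocol, 4 to 40 rpm over 300 seconds, comparing 12 to 15 littermates per genotype and sex. Practice on spare wild types first.

- Handle mice for two minutes daily for three days, then familiarize them with 60 seconds at 4 rpm.
- Test blind at a consistent time after 30 minutes of room acclimation, balancing lanes and running sexes separately.
- Run three trials daily for three days, with 15 minute rests, cleaning and drying between mice.
- Film trials and stop at a fall or 300 seconds, timing through passive rotations (full turns while clinging). Repeat falls within five seconds once.
- Record one row per trial with ID, genotype, sex, age, weight, day, trial, lane, walking time (until first rotation, otherwise trial end), total time, rotation count and reason for stopping.

Analyze each mouse's daily means with repeated measures, accounting for weight because heavier mice fall sooner. Shorter walking time fits poor coordination, while similar walking time with earlier falls suggests reduced grip or motivation.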